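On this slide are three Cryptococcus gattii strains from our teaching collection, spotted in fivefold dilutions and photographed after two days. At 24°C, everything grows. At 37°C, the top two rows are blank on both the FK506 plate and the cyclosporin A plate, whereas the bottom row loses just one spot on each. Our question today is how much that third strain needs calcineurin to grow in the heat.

It probably needs it more than you see here. Each drug has to get in, stay in, and find enough of its partner, FKBP12 or cyclophilin A. Both can fall short in one strain, and the blank rows tell you little about inhibition in the bottom one. So delete the catalytic subunit in all three, compare each untreated mutant with its parent at both temperatures, and expect a larger defect. If the third mutant still leads on agar, grow them all in shaken flasks, where it may do just as badly as the others.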